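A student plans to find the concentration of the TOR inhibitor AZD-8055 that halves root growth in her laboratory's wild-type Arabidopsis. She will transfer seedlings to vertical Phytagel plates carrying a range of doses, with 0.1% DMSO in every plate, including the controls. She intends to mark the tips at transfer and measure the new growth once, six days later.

Question 1. When does a single final measurement understate a drug's effect on roots?

It does so when inhibition wears off, so that the total combines inhibited and recovered days. Wild-type Arabidopsis on Phytagel with 10 µM rapamycin behaves this way, recovering after a day or two. Dividing each day's treated growth by the same day's control growth then reveals a dip and a return towards 1.

Question 2. Which detail decides whether that concern applies to her plan?

The deciding detail is the drug. She is using AZD-8055, whose inhibition holds over the assay. Although it shares rapamycin's target, there is no run of recovered days to dilute the result. Scoring early could even understate her low doses, which take longer to reach their full effect.

Question 3. How should she obtain her answer?

She should keep the single measurement on day six and choose doses on both sides of 0.6 µM, roughly where growth is expected to halve. She should then divide mean new growth at each dose by the control mean, fit a dose-response curve, and read off the concentration giving 0.5.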